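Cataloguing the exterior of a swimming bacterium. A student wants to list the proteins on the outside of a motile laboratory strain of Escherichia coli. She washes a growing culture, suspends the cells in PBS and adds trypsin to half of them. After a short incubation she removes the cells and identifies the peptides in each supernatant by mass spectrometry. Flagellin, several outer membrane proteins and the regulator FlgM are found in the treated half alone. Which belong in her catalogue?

Such lists arise because trypsin both clips exposed proteins and changes what else is released or recovered. Subtracting the control assumes that secreted proteins contribute equally to both tubes. Yet washed cells held briefly in PBS may yield almost no detectable exported protein without trypsin. Expect soluble FlgM beside flagellin in the treated sample, with little or none in the control. That pattern does not establish surface location.

1. Treat washed, mid-log cells with 2 µg/mL trypsin for 15 minutes at 37°C as a starting point, alongside an untreated control.
2. Remove the cells and digest both supernatants with fresh trypsin for about 20 hours. This makes incomplete digestion an unlikely explanation for an empty control, although FlgM may still be missing.
3. Before comparing samples, classify every hit as surface-anchored, secreted or cytoplasmic. This step matters most. Flagellin and outer membrane proteins remain surface candidates, whereas FlgM is reported as a secreted protein showing protease-dependent recovery.
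4. Assess lysis in each strain and treatment using ribosomal proteins and elongation factor Tu. If FlgM does not track them, lysis is an unlikely source.
5. If the cause matters, spike intact protein into a control before cell removal to measure losses, use inactivated trypsin to test whether cleavage is required, and immunoblot pellets and supernatants to follow release.

The cause is unresolved, and those last checks are untested suggestions. Damaged flagella may export more, trypsin may free cell-associated protein, or peptides may survive handling better than intact proteins. The evidence is limited and comes from Salmonella, so its extension to E. coli is an inference. Identifications establish neither a fold change, new synthesis nor zero secretion in controls.

Do not expect empty controls from long incubations or concentrated medium, or this FlgM pattern without functional flagellar export. Finally, missing peptides do not prove burial, because an exposed fold may resist trypsin.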